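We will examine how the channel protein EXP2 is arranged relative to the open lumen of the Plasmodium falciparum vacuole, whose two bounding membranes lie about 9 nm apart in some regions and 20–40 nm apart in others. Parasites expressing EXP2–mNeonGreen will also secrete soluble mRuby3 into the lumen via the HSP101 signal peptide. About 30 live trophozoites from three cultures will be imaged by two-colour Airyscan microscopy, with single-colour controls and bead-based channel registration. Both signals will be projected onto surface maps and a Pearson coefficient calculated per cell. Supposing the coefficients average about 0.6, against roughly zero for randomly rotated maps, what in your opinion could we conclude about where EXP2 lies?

The interpretation rests on what mRuby3 brightness measures. Airyscan resolves roughly 140 nm laterally, so it cannot separate the two membranes or measure either gap directly. However, a soluble marker reports the volume of lumen within each resolved patch. A gap of 20–40 nm should hold roughly two to four times as much marker as a gap of 9 nm, and more if proteins crowd the narrow regions. The red map is therefore a reasonable guide to where the lumen is open.

A mean coefficient of 0.6 across 30 cells is a substantial association. The rotated maps show that two similarly patchy patterns would not produce it by chance. Single-colour controls address bleed-through, and bead registration addresses channel offset, which would usually weaken the correlation anyway.

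The remaining question is whether both channels could brighten together simply because of shared geometry or optics, since rotation would destroy that correlation too. Attenuation with depth is modest across a cell only a few micrometres thick, and the poorer axial resolution mainly imposes broad shading. Occasional membrane folds could add shared bright spots. These effects may contribute to the exact coefficient, but they would have to dominate a severalfold contrast in lumen volume over most of the surface to explain it. If EXP2 actually favoured the narrow regions, that same contrast would drive the correlation negative.

The coefficient does not mean that 60% of EXP2 lies in open regions, nor does it establish complete exclusion from the narrow ones or explain how the protein is sorted. It should be reported per cell and per culture.

The supported conclusion is that EXP2 is unevenly distributed around the parasite and preferentially occupies regions of open vacuolar lumen, corresponding to the wider membrane spacing, with less of it where the membranes are closely apposed.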